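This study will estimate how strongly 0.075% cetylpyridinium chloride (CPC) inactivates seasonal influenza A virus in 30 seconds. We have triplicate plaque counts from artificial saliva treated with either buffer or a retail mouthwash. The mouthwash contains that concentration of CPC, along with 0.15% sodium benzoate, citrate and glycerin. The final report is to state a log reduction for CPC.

The usual analysis credits CPC with the mouthwash's log reduction because nothing else in the bottle is virucidal, which overlooks ingredients that inhibit CPC. Benzoate can do so, potentially leaving around a hundred times more infectious virus. Here it is in molar excess, at roughly 10 mM against 2 mM.

Our primary estimate will therefore come from a new arm containing 0.075% CPC alone. Parallel arms will contain CPC plus benzoate, CPC plus citrate, the vehicle and the mouthwash, all at product concentrations with equal pH, saliva load and timing. Spin columns will end exposure, and recovery and cytotoxicity controls will define each arm's measurable range.

We will compute log10(control titer / treated titer) against identically processed buffer. A drop on adding an excipient, exceeding replicate variation, will count as antagonism. Pairs that both reach the detection limit will be repeated with shorter exposure. We will also check whether the reconstructed mixture matches the mouthwash.

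Evidence for benzoate antagonism is narrow, so we will apply no correction factor. Existing counts will describe the mouthwash only.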